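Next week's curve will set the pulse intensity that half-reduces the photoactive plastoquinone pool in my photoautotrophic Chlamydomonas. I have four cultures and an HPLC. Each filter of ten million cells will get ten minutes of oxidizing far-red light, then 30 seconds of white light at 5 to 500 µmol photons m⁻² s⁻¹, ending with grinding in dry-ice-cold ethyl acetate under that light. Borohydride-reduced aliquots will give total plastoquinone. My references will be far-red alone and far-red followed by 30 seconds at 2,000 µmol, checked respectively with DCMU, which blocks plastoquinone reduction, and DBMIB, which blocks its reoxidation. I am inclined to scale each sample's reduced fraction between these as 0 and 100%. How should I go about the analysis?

Only part of the cell's plastoquinone exchanges electrons with the photosystems, while the rest sits in places such as plastoglobules. HPLC measures both, so half of the total being reduced would not mean half of the photoactive pool was. However, the inactive portion should barely change in 30 seconds. Subtracting the far-red value removes its contribution, and dividing by the span between references isolates the portion that responds to light.

That works provided the references really are the extremes. Chlamydomonas can reduce plastoquinone from stromal donors, and far-red light weakly excites photosystem II, so the lower reference might be partly reduced. But ten minutes of preferential photosystem I excitation should outrun the slow stromal input in aerated cells grown without acetate, and DCMU will expose any remaining photosystem II contribution. At the other end, continuing outflow might prevent full reduction at 2,000 µmol. That is exactly what the DBMIB comparison tests, so both ends already have a suitable check.

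Could the brighter reference change the cells in other ways? State transitions and substantial photoinhibition generally take minutes, and every filter starts from the same far-red treatment. A 30-second pulse leaves little time for either, while allowing many turnovers of the pool. Cells may shade one another, but equal loading makes that a consistent property of the preparation whose pulse is being calibrated.

Sampling is my remaining concern, since plastoquinol can reoxidize quickly once the light goes off, which would affect bright samples most. Grinding in dry-ice-cold solvent under the treatment light removes that dark interval and stops electron transport, and the references undergo the same extraction.

The proposed scaling is sound, and I am fairly confident it will give the intensity needed. For each culture, divide reduced by total plastoquinone, subtract the far-red fraction, and divide by the difference between the two references. Plot that against intensity, interpolate the 50% crossing, and report its mean and spread across the four cultures.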